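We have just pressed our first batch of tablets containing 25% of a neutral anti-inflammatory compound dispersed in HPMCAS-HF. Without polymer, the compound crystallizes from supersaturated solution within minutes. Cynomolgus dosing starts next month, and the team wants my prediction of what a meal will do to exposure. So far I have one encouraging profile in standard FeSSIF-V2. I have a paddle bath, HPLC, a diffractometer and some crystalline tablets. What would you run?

First and above all, test release in FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else in the recipe. The standard medium sits at 5.8, near the top of the roughly 5–6 range reported for fed cynomolgus intestine. HPMCAS-HF can release well there yet scarcely dissolve a few tenths lower. A compound like yours may then crystallize within the soaked matrix, and you cannot count on higher pH downstream to recover it.

Build the rest of the work around those four media.

1. Run each separately in triplicate. Include FaSSIF for the fasted comparison and your crystalline tablets as the control.
2. Determine crystalline solubility, Cs, in every medium, and convert each dissolved concentration, C, to S = C/Cs. Load at least about twice Cs, or a failure to supersaturate could go unseen.
3. Follow finished tablets for about five hours at 75 rpm. At 150 rpm, you could conceal gelling and slow disintegration.
4. In a separate run, put tablets in gastric medium before the intestinal medium. One hour can be enough to start crystallization, and a fed stomach may take five to empty.
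5. Put the undissolved solids on your diffractometer to learn whether the drug is merely unreleased or has crystallized.
6. Make your prediction from all four pH values. If S remains around 1 or less at 5.0–5.5 and the control is insensitive to pH, tell the team that a meal may reduce AUC and Cmax and make Tmax much later and more variable. Crystalline residue adds weight. Supersaturation everywhere lowers the risk.
7. Verify this in a fed/fasted crossover with both tablets, sampling to 48 hours with points between 8 and 24. A lag well beyond the control's implicates the formulation.

Give the team a direction without a percentage. The evidence behind this approach is narrow, and the pH explanation has not been confirmed in the gut.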